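A thing can pass inspection and still fail in use, because use makes demands that inspection does not. Pig airway cells multiplied for many passages in ordinary air keep their normal shape and marker proteins. Asked to form a mature airway lining, they almost always detach, whereas similar-looking cells raised in low oxygen can succeed. The mechanism is unknown, but choosing cultures by their looks plainly cannot select for the ability that is wanted.

Apply this to the following exercise.

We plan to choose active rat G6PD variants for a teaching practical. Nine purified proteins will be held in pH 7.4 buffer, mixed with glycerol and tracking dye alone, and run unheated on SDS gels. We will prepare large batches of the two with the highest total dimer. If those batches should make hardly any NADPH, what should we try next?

The solution starts from the selection rule, which inspects structure although the enzyme must also bind and convert substrate. The dimer corresponds to the healthy-looking culture, and catalysis to building the lining. Picking the next most dimeric variants could waste two more batches.

The match is imperfect in a useful way: the cells look alike, but faulty enzyme may be visibly different. Active human G6PD runs as about 70% monomer, while variants with impaired structural NADP+ binding can survive as a slower dimer, probably through distortion. Reports on this conflict, and it remains a hypothesis for rat enzyme.

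Rerun the panel three times beside rat wild type. Quantify every dimer-region band on its own, subtract background, and divide by the lane's combined monomer and dimer signal. Treat extra slow dimer as a provisional defect. Then assay small samples of all nine, which should show low activity in the flagged variants if the pattern transfers, and scale up only those with measured activity.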